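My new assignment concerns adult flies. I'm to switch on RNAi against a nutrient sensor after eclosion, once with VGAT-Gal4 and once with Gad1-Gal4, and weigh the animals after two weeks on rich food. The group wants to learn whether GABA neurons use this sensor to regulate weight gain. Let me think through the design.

In third-instar larvae, these drivers mark distinct, incompletely GABA-positive populations, with growth-regulating insulin-producing cells (IPCs) in VGAT-Gal4 only. Adults need their own check before I treat matching weights as matching neurons.

I'll cross both to UAS-CD8::GFP and stain adult brains for Ilp2 and GABA, which tells me about expression alone. For function, I'll run Ilp2-Gal4 knockdown even if insulin markers seem fine. Wherever a driver labels IPCs, I'll try excluding them with Ilp2-lexA::VP16 and lexAOP-Gal80, confirm that the sensor persists there, and look for rescue. My report will use driver names unless GABA-positive cells prove responsible.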